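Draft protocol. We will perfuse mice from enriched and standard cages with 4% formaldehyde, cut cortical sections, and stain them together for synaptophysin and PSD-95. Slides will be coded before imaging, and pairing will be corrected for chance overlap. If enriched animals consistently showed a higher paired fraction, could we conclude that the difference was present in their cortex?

Comments. Observer bias comes to mind first, but the coding deals with it. A subtler issue is that an arrangement is being inferred from preserved material, which processing can reshape. Resin embedding, for instance, leaves muscle filaments closer together than in life.

With these markers, the known danger is false pairing among isolated terminals. Formaldehyde clumps them in suspension, probably through continued crosslinking, which is why EGS is preferred there. That requires loose particles that can collide. Your terminals will be fixed within intact tissue, beside their original neighbours, and never suspended. The result would therefore support a real difference in marker pairing.

1. Perfuse with 4% formaldehyde as drafted.
2. Section, stain and image both groups together.
3. Compare the paired fractions, with each mouse as one replicate.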